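## A weak 80 Å line can hide good decoration

When screening kinesin-decorated microtubules by cryo-EM, people usually read a weak 80 Å layer line as poor binding. But the line reflects order as well as occupancy. The kinesin mutant N255K gives a weaker line than wild type, yet its decoration looks similar in sums of aligned segments. The evidence comes from unquantified images of this one mutant.

The likely reason is that the bound heads move or sit in varied orientations, although lattice damage or modestly lower occupancy could contribute. In ADP, the mutant's coat looks shaggy, and low-resolution reconstructions suggest a weakened or missing microtubule contact in both ADP and AMPPNP. Mutant specimens also contain visibly disrupted microtubules.

The mismatch appears with monomeric human kinesin-1 N255K, with ADP or AMPPNP, on taxol-stabilized bovine microtubules. Whether it extends to other mutants, dimers or kinesin families isn't established, so check those too. The layer line remains a useful guide to occupancy among samples whose heads and lattices are similarly ordered.

## Judge motor coverage in real space

Before adding motor, changing conditions or rejecting a sample, align the segments you already have, excluding disrupted microtubules. Sum equal numbers from your sample, wild-type decorated microtubules and bare microtubules, all imaged under similar conditions. Compare the motor density outside the microtubule wall. This can reveal decoration that the layer line understates, though mobile heads can weaken the summed density too.

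By default, also confirm binding by co-sedimentation, using your sample's buffer and nucleotide. N255K binds microtubules tightly even in ADP. The motor binds if it pellets with microtubules and stays in the supernatant in a microtubule-free control. This shows binding in solution rather than coverage on the grid, where evaporation concentrates the buffer.

Let the summed density decide your next step. If it is low, check co-sedimentation before rejecting the sample, and revisit grid preparation if the motor binds. Anecdotally, diluting the sample about 5- to 10-fold into water before freezing, with any nucleotide kept at 2 mM, improves decoration. If the density is near wild type despite a weak line, keep the sample and investigate disorder in the heads or the lattice, but expect limited resolution.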